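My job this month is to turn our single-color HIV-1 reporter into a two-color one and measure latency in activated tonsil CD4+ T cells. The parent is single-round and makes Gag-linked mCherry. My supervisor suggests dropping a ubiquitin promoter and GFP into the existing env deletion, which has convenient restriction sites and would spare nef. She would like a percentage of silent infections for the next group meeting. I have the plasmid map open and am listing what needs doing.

Those convenient sites fall between the first and second coding exons of tat and rev. A promoter there could reduce both products enough to keep mCherry off, and I would report my own cloning as latency. I'll put the cassette past the second exons, at the env/nef boundary, and explain why Nef has to go. The env deletion stays, as do the splice sites, Rev response element, polypurine tract and 3′ LTR.

Other groups' findings don't all agree, so I need my own check. I'll transfect parent and derivative side by side and measure gag-normalized tat/rev by RT-qPCR, together and then individually. I'll also try PMA/ionomycin and separate Tat and Rev add-backs. Low RNA with feeble induction would send me back to the map, whatever a stronger cocktail achieves.

A lone percentage would mislead, because heavier infection lowers the silent share. I'll run a dilution series, follow it beyond day five, and plot double positives over all GFP-positive cells against total infection. Any comparison between constructs will use Deming fits across shared infection levels.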